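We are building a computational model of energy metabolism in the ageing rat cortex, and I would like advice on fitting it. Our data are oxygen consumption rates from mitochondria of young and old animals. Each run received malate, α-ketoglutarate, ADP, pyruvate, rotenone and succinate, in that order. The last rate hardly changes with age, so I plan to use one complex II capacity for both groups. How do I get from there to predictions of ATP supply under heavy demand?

A succinate rate recorded after rotenone still depends on the substrates added earlier. Through aspartate aminotransferase, α-ketoglutarate favours formation of oxaloacetate, which inhibits complex II, whereas glutamate consumes it. Your parameter could be more than a third too low, and shared inhibition could have erased an age effect. Both errors would enter your ATP predictions.

Remeasure before fitting. Replace α-ketoglutarate with 10 mM glutamate, alongside 2 mM malate. Supply 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone and 10 mM succinate, checking doses by titration. Fit each age separately to these absolute plateaus, and verify the comparison with glutamate runs in which succinate precedes rotenone. Share the parameter only if the ages still agree.

The mechanism is inferred and the evidence sparse, so test both mixtures on each new preparation. Calculate the fraction lost as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Do not multiply your old data by a constant, because that fraction may itself change with age.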